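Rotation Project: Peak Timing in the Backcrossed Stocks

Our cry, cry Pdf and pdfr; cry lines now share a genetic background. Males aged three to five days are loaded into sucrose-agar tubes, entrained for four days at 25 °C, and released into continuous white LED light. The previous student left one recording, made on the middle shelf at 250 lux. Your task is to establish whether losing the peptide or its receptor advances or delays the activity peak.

1. Prepare light-isolated shelves at 30, 300 and 1,000 lux, each with about 30 males per line. This matters most, because brighter light can erase or reverse a double mutant's apparent delay while cry flies stay put. The inherited recording speaks only for 250 lux.
2. Check light and temperature at the tubes, and log the LED model. Shelves must be equally warm, and lux transfers poorly between lamps.
3. Record for nine days, taking individual cosine peaks from day two, because mutant rhythms last only four or five cycles.
4. List periods and rhythmic fractions, since the mutants' faster rhythms contribute to their phase.
5. On each shelf, subtract the cry circular mean from each mutant's and apply ((difference + 12) mod 24) − 12, because clock time wraps around. Bootstrap flies to compare shelves, and add intermediate levels if a jump nears twelve hours.
6. Do a second run, as phases can vary by a few hours. Write "advanced" or "delayed" without a lux value only if every shelf gives the same sign.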